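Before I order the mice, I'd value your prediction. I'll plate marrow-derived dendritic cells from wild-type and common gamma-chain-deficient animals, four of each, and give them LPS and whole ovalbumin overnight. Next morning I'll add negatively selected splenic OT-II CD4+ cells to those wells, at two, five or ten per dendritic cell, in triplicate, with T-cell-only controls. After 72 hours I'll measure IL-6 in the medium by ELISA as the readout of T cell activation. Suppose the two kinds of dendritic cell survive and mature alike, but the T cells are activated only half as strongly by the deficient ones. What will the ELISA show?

My first thought is about who makes the IL-6, because the ELISA adds up everything in the well. Dendritic cells given LPS secrete a great deal, typically nanograms per millilitre, while freshly isolated CD4 cells make very little. You're adding the T cells to the same wells, so the overnight IL-6 will already be there. Washing would remove that, but the dendritic cells could go on making more.

Could the T cells still register? Even at ten per dendritic cell, their own contribution should be small. They can boost dendritic cell secretion through CD40 ligand, so weaker activation might lower the total somewhat, but that is an indirect increment on a large background. Your T-cell-only controls will be nearly blank and won't reveal the problem. You would need LPS-treated dendritic cells alone for that.

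If the two genotypes survive and mature alike, I'd expect broadly similar LPS-driven output. Any difference could also reflect their own cytokine production, so you couldn't assign it to the T cells. I'd switch to CD25 and CD69 on gated CD4 cells at about 24 hours and dye dilution at 72 hours, or IL-2 at about 24 hours, with dendritic-cell-only and no-ovalbumin controls.

As planned, the ELISA will probably show high, similar IL-6 with both genotypes, changing little with T cell number and largely hiding the twofold activation defect.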